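Anyone using a standard yeast plasmid would assume that its selection marker merely identifies the cells carrying it. In pESC-LEU, however, a transfer RNA gene sits beside the marker. It reportedly hinders insertion of an artificial amino acid used to trap protein partners, possibly by misreading the genetic message, so real partnerships can be missed.

Fly researchers can be misled the other way. A stock that activates chosen genes in glia, the nervous system's support cells, can itself delay the breakdown of nerve-muscle connections. The reason is unknown, and the activated gene gets the credit.

These cases share a pattern: a trusted tool affects the very thing being measured.

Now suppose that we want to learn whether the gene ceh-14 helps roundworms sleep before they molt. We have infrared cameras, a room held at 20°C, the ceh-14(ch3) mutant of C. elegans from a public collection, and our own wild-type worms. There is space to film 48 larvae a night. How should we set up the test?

The trusted tool here is the mutant strain. Like the plasmid and the flies, it was picked for one property and arrives with others.

A related mutant suggests what might follow. The stock-center ceh-17(np1) strain carries a second mutation, fln-2(ot611). That or another variant disguises a sleep deficit, which surfaces once the strain is bred into a normal background. A ceh-14(ch3) stock has the same second mutation. Whether it hides anything there is unsettled, but a useful gene could be written off.

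So test for ot611 in every strain, including the males used for breeding. Cross repeatedly to verified wild type, selecting descendants that keep ch3 and lack ot611. Film these beside the original stock and wild type; a deficit confined to the new line would point to masking. Also measure whether longer activity is followed by longer sleep. In ceh-17 mutants, that response falters in both backgrounds, even when the totals look ordinary.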